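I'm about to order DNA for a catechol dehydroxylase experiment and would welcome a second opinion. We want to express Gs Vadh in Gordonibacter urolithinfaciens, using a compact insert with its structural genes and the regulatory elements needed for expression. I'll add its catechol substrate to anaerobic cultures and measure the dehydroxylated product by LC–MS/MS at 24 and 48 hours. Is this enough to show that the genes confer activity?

Gs Vadh is a Gordonibacter-type enzyme, and it works in G. urolithinfaciens without a transferred accessory set. Compact inserts fail in this host for the Eggerthella lenta dopamine and catechin dehydroxylases, which need their own accessory genes. That is why Eggerthella-type enzymes should be moved with their full sets by default, but it gives you no reason to enlarge this construct.

Order the insert as designed. Run your two time points with the donor and an empty-vector strain, and take product above the empty-vector level as showing that the genes confer activity.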